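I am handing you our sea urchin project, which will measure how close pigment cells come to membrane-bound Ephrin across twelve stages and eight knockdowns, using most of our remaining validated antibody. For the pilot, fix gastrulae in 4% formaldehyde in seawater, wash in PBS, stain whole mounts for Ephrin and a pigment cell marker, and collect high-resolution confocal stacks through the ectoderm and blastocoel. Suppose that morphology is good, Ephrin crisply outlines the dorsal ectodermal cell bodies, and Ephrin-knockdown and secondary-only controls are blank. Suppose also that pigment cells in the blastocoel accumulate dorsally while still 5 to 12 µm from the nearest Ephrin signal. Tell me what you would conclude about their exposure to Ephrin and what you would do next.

The pilot places pigment cells 5 to 12 µm from the nearest Ephrin detectable after fixation. Reading that as a lack of exposure requires the stained outlines to match the reach of the living cells.

Nonspecific staining is unlikely given the blank knockdown. Poor antibody penetration is also a weak explanation, since the pigment marker reaches the blastocoel, and a gap this large is well above confocal resolution. Gross shrinkage fits poorly with the good morphology.

Good morphology, however, vouches only for cell bodies and tissues. It is known that sea urchin mesenchyme and ectoderm extend thin filopodia capable of spanning such distances, and that very fine protrusions often break or retract during ordinary formaldehyde fixation and washing. Ectoderm could therefore carry Ephrin out to the pigment cells, or pigment cells could reach the ectoderm. Losing those processes would leave exactly this picture, with crisp cell bodies, clean controls and an empty gap. Neither control tests for structures destroyed before staining.

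The dorsal accumulation adds to the suspicion, because the cells are gathering near a contact-dependent ligand that they apparently cannot touch. A separate diffusible cue or earlier contact could explain that, so lost protrusions remain a risk rather than a finding. Yet repeating the protocol across twelve stages and eight knockdowns would spend the antibody without separating these explanations, and a knockdown that shortened protrusions could appear to leave exposure unchanged.

Live imaging can address this without antibody. Mosaic expression of a membrane label and low levels of fluorescently tagged Ephrin would show whether processes bridge the gap and whether they carry the ligand. Following the same embryos through fixation and PBS washing would then show whether those processes survive.

The conclusion is that exposure is undetermined, with direct contact quite plausible. The full series should wait for that live-to-fixed comparison. If bridges disappear, the series should use a fixation shown to preserve both them and Ephrin staining in one small batch, with distances measured from protrusions as well as cell bodies.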